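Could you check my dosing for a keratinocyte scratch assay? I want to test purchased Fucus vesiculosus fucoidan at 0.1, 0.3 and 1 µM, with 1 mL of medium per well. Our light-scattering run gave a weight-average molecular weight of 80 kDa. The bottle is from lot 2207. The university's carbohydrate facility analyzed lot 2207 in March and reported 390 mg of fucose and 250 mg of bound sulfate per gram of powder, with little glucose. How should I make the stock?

You can make the stock today by the usual calculation. Converting to molarity goes wrong when a label and a molecular weight are the only evidence of identity, because a powder containing no detectable fucoidan can still return a believable size. Your carbohydrate facility has already found abundant fucose and bound sulfate in the lot you are using, so there is no need to repeat the analysis.

1. Convert the doses. At 80 kDa, 1 µM is 80 µg/mL, so your series is 8, 24 and 80 µg/mL.
2. Dissolve 16 mg in water to a final volume of 2 mL and sterile-filter it. This gives a nominal 100 µM stock.
3. Use 1, 3 or 10 µL per final milliliter, adding water so that every well, including the control, receives 10 µL of vehicle.
4. Photograph the same fields at the start and end of the assay.

Report the lot, its composition and the mass concentrations. Call the molarities nominal, since the chains vary in length.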